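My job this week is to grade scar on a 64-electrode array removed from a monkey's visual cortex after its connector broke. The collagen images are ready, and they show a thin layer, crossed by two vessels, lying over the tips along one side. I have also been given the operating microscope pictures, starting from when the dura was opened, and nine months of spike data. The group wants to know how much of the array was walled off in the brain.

Match those vessels to the pre-insertion picture before grading anything. I need this because pia torn away at removal contains collagen, just as scar does. I will trace the vessels from the tip side, mirror them, and align them at the implant site. The test is lightly validated, so offset alignments must fit worse. Matching tissue counts as pia and stays out of my scar grade. Then I will check those channels. Large spikes late in the implant suggest the tips were in cortex and were covered during extraction, while poor recordings leave penetration undecided.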